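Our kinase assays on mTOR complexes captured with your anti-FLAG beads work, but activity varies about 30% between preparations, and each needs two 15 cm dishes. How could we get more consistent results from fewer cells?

I'd make one large batch of lysate from a stable line, freeze it in single-use aliquots and scale down the assay. Transfection and bead handling are the likeliest sources of variation.

1. Express FLAG-Raptor for mTORC1 or FLAG-Rictor for mTORC2, which enriches the complex you want. Harvest at about 80% confluence, at a fixed time after feeding.
2. Lyse in 40 mM HEPES pH 7.4, 120 mM NaCl, 1 mM EDTA and 0.3% CHAPS with protease and phosphatase inhibitors. Keep CHAPS in the washes and avoid Triton, which disrupts the complexes.
3. Snap-freeze aliquots, store at −80 °C and check one against fresh lysate.
4. Titrate 0.25 to 1 mg of lysate against 10 µl of packed beads for two hours at 4 °C.
5. Elute with 150 µg/ml 3xFLAG peptide, because liquid divides more accurately than slurry.
6. Run 15 to 20 µl reactions within the linear time range, using 4E-BP1 for mTORC1 or inactive Akt for mTORC2. Normalise to recovered mTOR and a shared reference aliquot.

Run three parallel IPs from one lysate first. If they agree, concentrate on culture and lysis, and if they don't, on capture and assay. Should mTORC1 signal become limiting, GTP-loaded Rheb boosts it substantially.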